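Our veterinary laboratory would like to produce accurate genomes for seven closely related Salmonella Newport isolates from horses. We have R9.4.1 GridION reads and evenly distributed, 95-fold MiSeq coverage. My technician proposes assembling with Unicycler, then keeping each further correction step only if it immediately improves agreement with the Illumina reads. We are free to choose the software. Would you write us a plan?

Nanopore reads come from electrical signals as long DNA molecules cross a pore, and they often misjudge runs of one base. Illumina reads come from imaging short fragments and are more accurate. Unicycler combines them, leaving tens of errors in Newport genomes like yours.

1. Polish each assembly once with medaka, which uses the nanopore reads. Choose the model for your basecaller.
2. Follow with four rounds of NextPolish or POLCA, using the MiSeq reads.
3. Assess only the finished sequence.

Your technician's rule would reject the first step, because medaka takes these assemblies up to a couple of thousand errors. After NextPolish, however, only a handful remain in reliably scored regions, against a few dozen without medaka.

The scientist replied, "What makes the detour pay off, and would a different explanation change your plan?"

The expert answered, "Long reads may fix repeats where short reads align ambiguously, but repeats hold only about a third of Unicycler's errors, so that is a partial guess. The plan rests on final accuracy, whatever the mechanism. Run both stages on all seven."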